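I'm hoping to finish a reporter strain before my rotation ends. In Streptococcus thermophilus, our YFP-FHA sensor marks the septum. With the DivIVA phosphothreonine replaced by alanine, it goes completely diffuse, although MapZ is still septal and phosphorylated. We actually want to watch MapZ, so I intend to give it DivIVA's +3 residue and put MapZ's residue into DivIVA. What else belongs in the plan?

The telling detail is that phosphorylated MapZ recruits nothing even with its competitor gone. A poor motif is only one explanation. DivIVA may touch the sensor at a second surface, or offer far more reachable phosphothreonine. In either case, your edits could leave the sensor on DivIVA and add nothing at MapZ.

First, complete the baseline by making the MapZ threonine-to-alanine mutant. Quantify septal enrichment in both alanine strains, and examine their morphology in the medium you will actually use.

Second, try a few FHA domains that favor different peptides. Should they all follow DivIVA, its site may be winning through quantity, accessibility or slow phosphate removal.

Third, widen your exchange to cover −2 through +3 and regard it as diagnostic. A single substitution is unlikely to achieve more. Show that both chimeras still get phosphorylated.

Fourth, and most important along with the next step, run AlphaFold3 on the sensor with each complete phosphoprotein. A confident MapZ model does not demonstrate recruitment. Use the interfaces and predicted aligned errors to pick out DivIVA-specific contacts, looking well past the motif and beyond the canonical FHA binding loops.

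Fifth, build three strains, with that contact changed in DivIVA, in the sensor, and in both. Borrow sensor residues from a homolog that isn't recruited. If the contact matters, either change should weaken the band, and together they may weaken it further. Blot for phosphorylation and sensor amount. Watch for bright clumps too, because an aggregated sensor leaves the septum regardless of its specificity.

Finally, in the DivIVA alanine background, screen other domains or give MapZ both the motif and the candidate surface. Any new band must vanish without the kinase or MapZ's threonine. Retest with the DivIVA site restored if your experiment requires it.

Support for these explanations is narrow and includes no affinity measurements, and neither retargeting strategy is proven. Understanding the preference is a safer rotation goal than a finished reporter.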